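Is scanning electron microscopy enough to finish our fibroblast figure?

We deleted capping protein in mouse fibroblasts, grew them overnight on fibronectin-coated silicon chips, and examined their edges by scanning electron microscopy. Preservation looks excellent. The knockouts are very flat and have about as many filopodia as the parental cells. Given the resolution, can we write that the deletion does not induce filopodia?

**Best answer:** Not yet, because better resolution cannot reveal filopodia that never formed. On fibronectin, these knockouts can build excess stress fibers and focal adhesions while their filopodia phenotype stays hidden.

Plate parental cells and two independent knockout clones on bare glass, poly-L-lysine and fibronectin-coated glass, keeping serum constant. Fix gently so that loosely attached cells stay on. For each surface, subtract parental filopodia per cell from the knockout value. An excess confined to the weakly adhesive surfaces points to masking. Confirm by live imaging that those projections grow outward, and name the substrate in your claim.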